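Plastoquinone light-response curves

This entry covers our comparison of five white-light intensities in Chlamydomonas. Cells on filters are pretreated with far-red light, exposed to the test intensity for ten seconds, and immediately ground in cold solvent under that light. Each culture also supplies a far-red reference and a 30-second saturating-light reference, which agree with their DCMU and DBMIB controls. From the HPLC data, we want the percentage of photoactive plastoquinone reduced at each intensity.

The standard calculation scales samples between the two references, and its weakness is that the bright reference is no ceiling for cells lit for minutes. Such cells can exceed it, probably because plastoquinol exchanges with stored plastoquinone. Our exposures last ten seconds, less than the reference itself, so they probe the same rapidly accessible pool. Use the standard calculation.

1. Divide each extract equally and treat one portion with 5 mM NaBH₄. This converts all its plastoquinone to plastoquinol and supplies the total.
2. Calculate F as the untreated plastoquinol signal over the treated signal. The ratio cancels differences in cell loading.
3. Calculate 100 × (F − F_ox)/(F_red − F_ox), and read it as percentage reduction of the photoactive pool. Use references from the same culture, because they depend on strain and growth conditions.
4. Carry the reference uncertainty into the result, because the narrow span between references magnifies errors.
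5. Record F, both references, and the spectrum, intensity and duration, so that readers can see why the scale applies.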